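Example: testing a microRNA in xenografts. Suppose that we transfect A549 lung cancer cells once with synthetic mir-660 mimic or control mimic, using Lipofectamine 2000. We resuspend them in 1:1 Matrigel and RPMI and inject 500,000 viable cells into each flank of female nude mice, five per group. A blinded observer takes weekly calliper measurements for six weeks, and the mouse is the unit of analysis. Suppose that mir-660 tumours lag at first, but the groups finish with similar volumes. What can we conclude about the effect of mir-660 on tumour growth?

Your callipers measure accumulated bulk, so the final volumes test mir-660 only if it was still acting while that bulk formed. A synthetic mimic is not replenished. It is degraded and shared between daughter cells, and useful repression typically lasts roughly one to two weeks. Most of the measurable growth will therefore come from cells that are effectively untreated. A head start for the controls could persist, but a delay of a few days is easily lost as larger tumours slow and volumes scatter. A real suppressor and an inactive microRNA could both give similar final volumes.

The early lag also needs care, because small lumps include Matrigel and swelling. Both groups share those, along with the transfection and viable cell dose, so a consistent difference probably reflects the mimic. It could, however, mean poorer survival after injection as well as slower proliferation.

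You can conclude that one exposure may delay establishment or early growth, without a detectable difference at six weeks. You cannot conclude that mir-660 has no lasting effect when present, or that the tumours became resistant. To test sustained suppression, use stable or inducible expression, or repeated dosing, and confirm mir-660 levels and target repression in early and late tumours.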